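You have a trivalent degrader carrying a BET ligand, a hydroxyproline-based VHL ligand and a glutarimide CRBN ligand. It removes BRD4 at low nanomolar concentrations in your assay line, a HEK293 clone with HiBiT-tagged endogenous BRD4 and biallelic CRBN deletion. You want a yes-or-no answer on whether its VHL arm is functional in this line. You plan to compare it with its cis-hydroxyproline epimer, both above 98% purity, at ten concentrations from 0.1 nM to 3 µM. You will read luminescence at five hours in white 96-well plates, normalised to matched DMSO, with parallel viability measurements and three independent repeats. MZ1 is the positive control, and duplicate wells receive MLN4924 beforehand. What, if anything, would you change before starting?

Your molecule can in principle recruit two ligases, but this clone lacks both copies of CRBN. The obvious way for the glutarimide arm to conceal a dead VHL arm is therefore gone. What remains is whether falling luminescence really means VHL-driven loss of BRD4.

The light comes from HiBiT pairing with LgBiT and turning over substrate. It would also fall if cells died, if the compound inhibited the luciferase or absorbed light, or if BRD4 synthesis slowed. Five hours leaves little time for cell loss, and you measure viability anyway. Optical or enzymatic interference is unlikely at low nanomolar concentrations, and should be shared by the epimer and persist with MLN4924.

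BET binding itself could alter transcription or BRD4 stability. The epimer keeps that binding while losing most VHL affinity, so it controls for this too. It also keeps the glutarimide, so degradation through some unexpected ligase should appear with both compounds. MLN4924 alone would only implicate a cullin ligase, but together with the stereochemical comparison it points specifically to VHL.

Could the epimer mislead you? It may enter cells somewhat differently, but one inverted centre is unlikely to erase low nanomolar activity across this range through permeability alone. A percent or so of active isomer could produce degradation at roughly a hundredfold higher concentration. That would still leave a clear separation, so activity in the top few wells would not overturn the answer.

A false negative also looks unlikely. MZ1 shows whether the VHL machinery works in these cells, and ten concentrations should reveal a degradation window even if binary complexes weaken the effect at the top. A VHL knockout or ligand competition would add support, but would not settle anything that this yes-or-no question leaves open.

I would change nothing and run it as designed. Call the arm functional if the parent lowers the signal at concentrations where the epimer does not, with MLN4924 preventing the loss, viability preserved and MZ1 working. I am confident that the design will give an interpretable answer, and, given the potency you already see without CRBN, I expect it to be yes.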